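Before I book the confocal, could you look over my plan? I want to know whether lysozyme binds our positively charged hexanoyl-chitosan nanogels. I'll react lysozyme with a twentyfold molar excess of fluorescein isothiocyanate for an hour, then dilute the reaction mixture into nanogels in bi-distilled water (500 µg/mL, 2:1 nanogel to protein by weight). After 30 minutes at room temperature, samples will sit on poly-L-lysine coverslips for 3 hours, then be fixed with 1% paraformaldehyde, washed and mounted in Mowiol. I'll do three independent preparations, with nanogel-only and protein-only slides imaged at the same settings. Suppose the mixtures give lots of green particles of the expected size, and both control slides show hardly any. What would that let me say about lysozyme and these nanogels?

It wouldn't yet let you say that lysozyme binds. I'm looking for a step that removes unreacted dye, and there isn't one. Lysozyme has only seven amino groups, so most of that twentyfold excess goes into the nanogels unattached. Fluorescein is anionic and fairly hydrophobic, which suits cationic, hexanoylated particles, and surviving isothiocyanate can couple to chitosan's amines. You could get the same green particles with no protein bound. Would the controls tell you? The nanogel-only slide has no dye, and the protein-only slide has no nanogels to concentrate it, so both would stay dark. Desalt the conjugate thoroughly first, and add nanogels mixed with a protein-free labelling reaction purified identically.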